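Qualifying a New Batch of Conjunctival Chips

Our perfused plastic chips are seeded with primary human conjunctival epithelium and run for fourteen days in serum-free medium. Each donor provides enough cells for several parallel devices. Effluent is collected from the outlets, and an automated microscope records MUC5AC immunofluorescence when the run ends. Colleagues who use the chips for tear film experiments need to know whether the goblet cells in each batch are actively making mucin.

1. Bank RNA and protein from the dispase-isolated cells before seeding, and reserve chips for days 7 and 14. Without the fresh sample, a steep first-week loss goes unseen.

2. Measure MUC5AC transcript by RT-qPCR at all three times. This step matters most, because previously stored mucin can give bright images and positive effluent after expression ends. Calculate ΔCq as the MUC5AC Cq minus the average for stable references, such as CYC1, ATP5B, RPL13A and TOP1. At efficiencies close to 100%, retention equals 2^−(chip ΔCq − day 0 ΔCq). A blank result counts only when the references and the day 0 target amplify.

3. Assay lysate and effluent by UEA-1 enzyme-linked lectin assay, holding flow and collection time constant. Divide each amount by total cell protein and compare the two harvests. Do not rely on the secreted-to-stored ratio, since both can fall together. UEA-1 also binds other glycoproteins, so it cannot identify MUC5AC.

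4. Separate reduced lysates on a 3–8% Tris-acetate gel and probe for MUC5AC. Record the signal at around 500 kDa and above per microgram loaded. Bands at 100–200 kDa can outlast the full-size form, and MUC2 and MUC6 proteins outlast their own falling transcripts, so none of these is a substitute.

5. Count round and elongated MUC5AC-positive cells separately, and stain for CK13 and MUC1. Elongated cells with these squamous markers might be losing their goblet character, but this is unconfirmed, so images only support the decision.

6. Release the batch only when transcript is quantifiable, full-size protein is obvious, and both hold through week two along with storage and secretion. Review the loss since day 0 as well. Absent transcript means rejection. The evidence is slim and provides no validated limits, so use chip-to-chip variation to set allowable drops and pilot donors to set minimums.

7. State the scope on the batch record. Whole-chip measurements cannot distinguish silenced goblet cells from goblet cells outnumbered by their neighbors. They also do not assess stimulated release or progenitors that might mature later.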